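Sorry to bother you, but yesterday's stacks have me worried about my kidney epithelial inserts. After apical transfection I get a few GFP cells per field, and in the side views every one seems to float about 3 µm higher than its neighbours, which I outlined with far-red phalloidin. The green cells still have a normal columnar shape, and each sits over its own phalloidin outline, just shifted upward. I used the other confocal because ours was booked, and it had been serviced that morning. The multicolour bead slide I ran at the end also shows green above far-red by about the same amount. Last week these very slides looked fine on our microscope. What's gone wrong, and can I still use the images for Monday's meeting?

Your cells are almost certainly fine. The second confocal has an axial offset between its green and far-red channels. The beads establish this, because both colours come from the same object and should coincide. Something was probably left misaligned or a correction was reset during the service, although a poorly colour-corrected objective could contribute.

You can use the images on Monday once you've corrected them. Measure the green to far-red distance in z on five to ten beads, taken with the same objective and settings, and check that it is similar across the field. Divide the average by your z step and shift the green channel down by that many slices in Fiji, so 3 µm at 0.5 µm spacing is six slices. TransformJ Translate handles fractional shifts. Try it on the beads first, then apply the identical shift to every stack, keeping the originals and noting the correction on your slide.

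Cell counts from projections should be unaffected, provided the stacks covered the full cell height in both channels. For fine localisation, or if the offset varies across the field, reimage the slides on your own microscope.

Send the bead stack to the facility manager today, since other users will be affected and the engineer may need to return. Running those beads was a good call.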